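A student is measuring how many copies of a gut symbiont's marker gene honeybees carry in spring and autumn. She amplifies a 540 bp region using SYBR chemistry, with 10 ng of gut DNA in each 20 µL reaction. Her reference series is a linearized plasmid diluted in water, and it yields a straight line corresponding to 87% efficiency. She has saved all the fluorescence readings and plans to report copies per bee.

**Question 1. Why might her totals be wrong, and in which direction?**

They may be too high. Her gut reactions contain 0.5 ng/µL of DNA, while the reference wells contain a tiny fraction of that. Long amplicons can be copied less efficiently in such sparse conditions, even from linear templates. The references then need extra cycles to reach threshold, so each bee is matched to too large a copy number. The error compounds with every cycle and can reach severalfold or more. Her 87% reflects the spacing of the dilutions and can conceal poor amplification within them.

**Question 2. What should she change at the bench?**

She should add carrier DNA to the single master mix used for references, bees and blanks, so that no well is short of DNA. She first checks that the carrier, for example pUC19, offers no primer binding sites. Each reaction then takes 10 µL of 2x mix, optimized primers at about 0.2–0.4 µM each, 1 µL of 1 ng/µL carrier, template and water to volume.

The resulting 0.05 ng/µL is a starting point. She tries 0, 0.025, 0.05 and 0.1 ng/µL with strong and weak references and representative guts, retaining the lowest level that equalizes efficiency. Larger amounts can distort the efficiency readings.

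**Question 3. How will she know whether it worked?**

She exports readings with no baseline removed, normalized to ROX where relevant, and estimates baselines in a program such as LinRegPCR. For every well, she plots log10 fluorescence against cycle, fits four to six exponential points, and applies efficiency (%) = 100 × (10^slope − 1). A slope of 0.255, for instance, corresponds to about 80%. References and guts should coincide within the 70–110% range.

Her copy estimates should also hold steady across a tenfold change in threshold, with negative blanks and the same melt peaks. Ideally she confirms recovery of known genomic DNA at two widely separated concentrations, and she tests inhibition on its own. These checks matter because the method rests on one laboratory's microbial and soil work and does not help every master mix.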